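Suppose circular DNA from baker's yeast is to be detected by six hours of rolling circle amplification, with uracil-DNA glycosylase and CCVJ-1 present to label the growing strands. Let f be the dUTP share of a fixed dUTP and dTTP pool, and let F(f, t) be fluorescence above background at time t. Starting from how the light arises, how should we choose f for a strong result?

Compare fractions at six hours, the actual readout time. To see why, write F(f, t) = N(f, t) × b(f, t), where N counts trapped dyes and b is their average brightness. Both can vary with fraction and time, so nothing forces an early ranking to persist. With M13mp18 it reverses: high fractions lead for roughly 100 minutes, while those below 2% win extended runs. For yeast circles, that outcome is unconfirmed. Therefore, follow f = 0, 0.01, 0.1 and 1 throughout, subtract the f = 0 reading, and choose the largest clearly positive six-hour value.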